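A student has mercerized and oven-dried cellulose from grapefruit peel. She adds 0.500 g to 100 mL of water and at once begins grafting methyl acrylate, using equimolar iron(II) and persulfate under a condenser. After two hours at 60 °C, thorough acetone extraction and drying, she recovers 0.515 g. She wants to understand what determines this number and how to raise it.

Extraction removes free polymer, so the remaining gain represents attached chains. Her grafting is G = 100 × (0.515 − 0.500) / 0.500 = 3%.

That gain equals the number of chains times their mean mass. If the fiber has N potential sites, a fraction a is accessible, and a fraction p of those starts chains of mean mass m, then G = 100 × N × a × p × m / starting mass.

Removing oxygen or adjusting iron acts on p and m. Drying, however, probably closes pores and pushes a toward zero, and then the product stays small however well the radicals are protected. One weighing cannot separate these factors, so she must vary access alone.

She should stir replicate 0.5 g portions in 100 mL of water for 24 hours at room temperature, then graft them in that water beside unsoaked controls, keeping the air and equimolar iron. If access is limiting, grafting can rise more than tenfold. The pore explanation is unproven, but this comparison directly shows whether soaking works.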